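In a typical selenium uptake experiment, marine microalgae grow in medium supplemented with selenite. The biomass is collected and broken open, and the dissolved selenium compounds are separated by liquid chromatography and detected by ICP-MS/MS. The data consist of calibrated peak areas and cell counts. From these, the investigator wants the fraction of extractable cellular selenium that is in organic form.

Begin with what enters the extraction tube. The cells contain organic selenium O and selenite I. Their surfaces carry selenite S, and between them lies a volume V of medium at concentration C. Thus:

Apparent organic fraction = O / (O + I + S + CV).

The desired fraction is O / (O + I), so both external terms bias it downward. At 100 µg Se/L, 10 µL of medium contributes 1 ng, against a pellet that may hold only tens of nanograms.

Each saline wash divides CV by a dilution factor. S need not follow, because it is attached to the cells. Lowering it further takes phosphate, which probably competes for the same sites. A filter can add another reservoir of retained selenite, so collection should be by centrifuge. The procedure follows:

1. Make ice-cold 0.6 M NaCl with 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Exclude calcium and magnesium, which can precipitate phosphate.
2. Sediment the culture for 20 minutes at 5,700 × g and 4 °C.
3. Disperse the pellet in this solution in a 5 mL tube, spin for 10 minutes at 3,800 × g and 4 °C, and draw off the supernatant.
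4. Complete three such washes, then freeze at once in liquid nitrogen.

The equation also dictates the check. S appears in the extract but may never appear in a rinse, so extracts must be measured. Divide one pooled culture among one, two and three washes, with and without phosphate, and express each peak per cell. Verify selenite by standard addition. It should approach a floor while O stays constant. A continuing decline calls for another wash, whereas falling O suggests leakage or lost cells and calls for adjusting salinity or spin force.

A floor does not prove that S is zero, so label it putative, wash-resistant selenite. These settings are workable but unoptimized, and calcified, fragile or freshwater cells need fresh validation at their own osmolality.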